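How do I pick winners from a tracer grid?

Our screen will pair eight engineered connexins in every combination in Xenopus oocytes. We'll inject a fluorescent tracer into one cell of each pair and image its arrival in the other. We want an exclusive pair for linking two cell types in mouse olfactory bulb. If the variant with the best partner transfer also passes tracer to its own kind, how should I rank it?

The natural first move is to strike out everything with a signal on the grid's diagonal. That could cost you a good pair. Whether you measure tracer or current, you are measuring it in oocytes, and a connexin that self-couples there can show no detectable self-coupling in mammalian cells. Nobody knows how common that is.

Carry your favourite into HEK293FT cells before ranking it. Co-culture green-tagged and far-red-tagged populations, confirm that the connexin is at the membrane, and use flow cytometry to find the percentage of labelled single cells carrying both colours. What matters most is testing several doses, up to and past the expression you want in the bulb. Run wild-type and partner positives and incompatible negatives beside it, six replicates each.

If self-docking stays at background, confirm with paired patch recordings in Cx43/Cx45 knockouts, and include same-variant controls in the mice. Send it back for redesign if it self-couples in mammalian cells at your working level. If only the partner combination couples, rank it first and work within the doses you covered.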